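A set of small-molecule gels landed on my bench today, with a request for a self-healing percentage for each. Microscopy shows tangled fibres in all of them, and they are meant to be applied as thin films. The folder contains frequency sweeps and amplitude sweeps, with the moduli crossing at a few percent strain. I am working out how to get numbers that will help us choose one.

Most people would shear a little past the crossover, see G″ exceed G′, and watch the rebound. That could flatter every gel here. Fibre networks can yield at 100% and mend almost entirely, yet stay weak after film-forming strains, probably because only those thoroughly break the fibres.

I need both 100% and about 700%, each on unused gel, with identical breaking times, rests and linear probe strain. I'll quote recovery against the untouched modulus and choose chiefly on the harsher run, once I've ruled out slip. That ceiling is only loosely established, so I'll also map the strains between.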